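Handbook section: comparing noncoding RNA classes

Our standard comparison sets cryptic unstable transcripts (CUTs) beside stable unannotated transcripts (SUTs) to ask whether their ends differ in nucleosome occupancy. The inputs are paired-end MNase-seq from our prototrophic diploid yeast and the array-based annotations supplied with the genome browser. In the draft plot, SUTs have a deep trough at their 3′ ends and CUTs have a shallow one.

1. Hold off interpreting the shallow trough. Some stable transcripts labelled as CUTs would produce that same shape, even if real CUTs had no trough.

2. Collect replicated, strand-specific RNA-seq from the diploid and its homozygous rrp6Δ derivative under the MNase growth conditions, because stabilisation in this mutant defines a CUT.

3. Normalise to ten million mapped reads and average replicates. Calculate (mutant + 1)/(wild type + 1) at every position, where the added ones prevent division by zero. Mark entries confirmed when the signal at least roughly doubles over a sustained stretch.

4. Review read depth in the others, since failure to rise is informative only with adequate coverage.

5. Overlay confirmed, unconfirmed and all listed CUTs with SUTs and coding genes, across unscaled 500 bp windows at each end. Keep the unconfirmed curve even if it covers only a fifth of the list, because so few can supply most of a trough.

6. Use confirmed CUTs for the class comparison, trying neighbouring cutoffs too. If their trough remains, examine adjacent genes and digestion bias. If it vanishes, claim only that no well-defined trough exists, since imprecise ends smear profiles.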